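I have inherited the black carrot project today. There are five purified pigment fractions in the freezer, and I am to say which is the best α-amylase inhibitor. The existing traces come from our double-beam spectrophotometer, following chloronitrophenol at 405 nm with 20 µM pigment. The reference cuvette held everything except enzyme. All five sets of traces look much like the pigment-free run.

What does that reference beam actually remove? It cancels the pigment's color, but the reference cuvette makes no product, so any effect on the product's signal survives. Black carrot fractions can boost apparent release enough to wipe out modest inhibition. I therefore cannot rank these traces, and I need a rate that does not depend on light.

I will book the titration calorimeter and load 1 mM substrate at 37 °C, alone or with 100 µM fraction. One injection will bring the enzyme to about 5 nM. I will record baseline-corrected power P(t) to completion, then integrate it for cumulative heat Q(t) and total heat Qtot, which should resemble the control's. With starting substrate S0, I can plot the rate, S0 × P(t)/Qtot, against the substrate left, S0 × (1 − Q(t)/Qtot).

Since laboratories disagree, I must establish whether our fractions are affected at all. Repeating at 20 µM will separate interference from a simple dose effect. If heat shows inhibition there and the cuvettes do not, my ranking will follow the heat.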